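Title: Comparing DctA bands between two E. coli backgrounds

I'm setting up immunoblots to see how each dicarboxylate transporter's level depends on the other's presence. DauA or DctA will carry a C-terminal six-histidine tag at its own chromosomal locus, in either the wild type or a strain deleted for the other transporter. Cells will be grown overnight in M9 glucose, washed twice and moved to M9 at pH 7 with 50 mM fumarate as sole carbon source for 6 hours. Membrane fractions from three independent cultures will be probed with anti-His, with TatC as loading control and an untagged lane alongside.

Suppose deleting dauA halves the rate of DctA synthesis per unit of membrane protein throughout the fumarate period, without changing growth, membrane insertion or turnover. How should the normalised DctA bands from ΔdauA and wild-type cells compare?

Let's start with what the antibody sees: all the tagged DctA in the membrane at harvest, whenever it was made. Our band is therefore new protein from the fumarate period plus whatever survives from the overnight culture. With equal growth, insertion and turnover, the new portion is halved in the mutant at every time point, so we don't need to reach steady state.

Could the old portion hide that difference? Glucose represses dctA, although some derepression can occur once an overnight culture exhausts its sugar. Fumarate then induces it through DcuS–DcuR, while growth dilutes the old protein. As a rough illustration, suppose both strains start at a fifth of the fully induced wild-type level and double once or twice. After one doubling we have 0.1 old plus 0.5 new in the wild type, against 0.1 plus 0.25 in the mutant, a ratio of 0.58. After two doublings it is about 0.53. To reach 0.75, inherited protein would have to supply half the final wild-type band. That would take strong overnight expression or very little growth, which is less likely, and a sample taken at transfer would reveal it.

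What else could contribute to the signal? Anti-His can recognise native histidine-rich proteins, and a band underneath DctA would push our ratio towards one. But if tagged DctA were absent, that band would remain, and this is exactly what our untagged lane shows us. Both strains carry the same tag, so detection per molecule should match, and TatC corrects for the amount of membrane loaded.

So we should expect the TatC-normalised DctA band from ΔdauA cells to be about half as intense as the wild-type band, roughly 0.5 to 0.6 allowing for a little carryover, provided we quantify within the blot's linear range.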